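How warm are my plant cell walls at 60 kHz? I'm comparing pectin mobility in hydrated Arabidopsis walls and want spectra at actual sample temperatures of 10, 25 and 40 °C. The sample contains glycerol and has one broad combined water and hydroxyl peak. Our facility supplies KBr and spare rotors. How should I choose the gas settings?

Most people would measure KBr's T1 and feel reassured when it follows the dial. In your range, though, it can overestimate the interval by 50% while doing so, and disagree with KBr's shift by roughly 10 K. Your intended 30 degrees could be nearer 20. Labs have had mixed experiences, so check yours.

Your overlapping peak rules out water thermometry. Seal neat methanol in a rotor and measure its two peaks' separation, Δ ppm, at three or more settings with your working speed and gas flows. Calculate kelvin from 409.0 − 36.54Δ − 21.85Δ², valid around 180–330 K.

Under identical conditions, get both bromine readings:

- Solve T1 (seconds) = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.
- Evaluate T = T_ref − (δ − δ_ref)/0.025 using drift-corrected ppm and a slow-spinning reference of known temperature.

If either reproduces methanol's span within 1–2 K, interpolate your settings from methanol alone. Otherwise, quote temperature ranges. Report absolute differences too, and remember that pulses may warm wet walls more than these standards.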